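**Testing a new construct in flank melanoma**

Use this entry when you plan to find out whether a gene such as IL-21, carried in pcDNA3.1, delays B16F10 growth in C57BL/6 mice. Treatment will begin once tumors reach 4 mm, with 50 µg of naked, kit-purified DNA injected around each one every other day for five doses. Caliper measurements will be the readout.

Each growth curve reflects both the insert and the preparation carrying it. Empty EndoFree-purified pcDNA3.1 delays these tumors even when its endotoxin level reads below 0.1 EU/ml.

1. Prepare empty vector exactly like the construct, because PBS cannot reveal this background.
2. If kit-only vector delays growth, extract every plasmid three times with Triton X-114, retaining the upper phase, before blaming CpG motifs. The cause is unresolved, but extracted vector shows minimal activity.
3. Precipitate the DNA, redissolve it and match the doses, so the groups stay comparable. Score the construct against empty vector.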